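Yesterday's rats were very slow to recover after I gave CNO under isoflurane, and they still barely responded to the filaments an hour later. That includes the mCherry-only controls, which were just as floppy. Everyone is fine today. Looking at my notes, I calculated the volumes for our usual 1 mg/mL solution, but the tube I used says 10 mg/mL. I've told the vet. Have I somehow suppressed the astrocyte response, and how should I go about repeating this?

You most likely gave ten times the intended dose and sedated them. Some CNO converts to clozapine, which is sedating at high exposure, and isoflurane probably added to it. The floppy controls show that this didn't require hM3Dq. The astrocytes may well have been activated, but sedated rats can't withdraw reliably, so the session tells you nothing about that. Lasting suppression is unlikely.

1. Confirm the tube's concentration and solvent from the preparation record. If it was a DMSO stock, tell the vet, since the solvent could have contributed.
2. Record the actual doses, exclude the session and report it as your protocol requires.
3. With the vet's agreement, allow about a week of washout, checking weight, gait and injection sites. Confirm that thresholds are back to baseline on two separate days.
4. Make fresh 1 mg/mL solution, have someone check the calculation, and store concentrated stock separately.
5. Give your usual dose awake and let the rats move freely straight away. Hypersensitivity appears to need touch and movement input during the first minutes of spinal astrocyte activation, so dosing under isoflurane can prevent it even at the correct dose. Test both groups blind at your usual times, checking alertness and walking first.

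If controls are still drowsy, compare vehicle alone with a lower CNO dose. If they are normal but hM3Dq rats don't become hypersensitive, check expression. Confirm any key result in a fresh cohort, since these rats have now had one unusually strong exposure.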